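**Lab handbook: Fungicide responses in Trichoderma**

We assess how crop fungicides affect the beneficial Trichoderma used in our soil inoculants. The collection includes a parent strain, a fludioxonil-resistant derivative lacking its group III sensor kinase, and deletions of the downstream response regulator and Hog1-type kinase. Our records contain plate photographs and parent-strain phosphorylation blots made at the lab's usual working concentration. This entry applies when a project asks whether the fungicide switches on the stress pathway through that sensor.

1. **Find the parent's IC90 first.** Measure radial growth across a dilution series and estimate the concentration giving 90% inhibition. Record every treatment as concentration divided by IC90. A familiar working concentration may prove to be an enormous excess, at which drug can reach the pathway without the sensor. Resistance on plates does not guarantee a blank signaling result.

2. **Expose parent and sensor mutant to vehicle and about 1, 10 and 100 times the IC90.** Match the solvent, medium, culture age and exposure time. This is the essential step, because a single high dose can make an important sensor look dispensable. The spread also allows for plate values transferring only roughly to liquid.

3. **Measure kinase phosphorylation and target transcripts.** Refer each result both to that strain's vehicle control and to the untreated parent. A deletion may raise resting phosphorylation without changing transcripts, and this can be mistaken for a drug response.

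4. **Decide at the lowest doses that clearly activate the parent.** A flat mutant there supports sensor dependence. A partial response higher up suggests a bypass and leaves the low-dose conclusion intact. Report both ranges.

5. **Challenge a silent mutant with osmotic shock.** Activation confirms that the downstream machinery remains usable. Without a response to some other stimulus, you cannot exclude a generally disabled pathway.

6. **Give the downstream deletions the highest dose.** If removing a component eliminates induction, the extra input probably enters at or above it. This locates the input without identifying its mechanism.

7. **Assay each strain's growth independently.** A strain can lose the transcriptional response and still be inhibited, so neither measurement substitutes for the other.

8. **Titrate again after changing age, medium or timing.** Partial bypass near 100 times the IC90 is a guide from limited evidence in Aspergillus. Only your own series can show whether and where it occurs in Trichoderma.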